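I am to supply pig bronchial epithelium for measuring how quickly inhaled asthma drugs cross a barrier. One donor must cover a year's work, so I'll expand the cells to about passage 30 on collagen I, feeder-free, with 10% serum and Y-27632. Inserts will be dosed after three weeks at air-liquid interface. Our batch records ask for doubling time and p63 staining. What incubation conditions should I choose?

Those records describe dividing cells, whereas my product is a tissue several steps further on. An early sign can stay normal while a later requirement fails, and so promise too much. Gene editors meet this when a reporter with its own promoter lights up cells that make almost none of the corrective protein.

Growth and p63 would be my reporter, and could have me approving a year's stock that cannot hold a barrier. What decides that here has to be known, since the mechanism is unexplained. Cells expanded this long in ambient oxygen look as healthy as those grown at 2%, yet almost always detach within about two weeks at the interface. Lowering oxygen at that stage won't save them.

So I'll use 2% O₂ and 5% CO₂ from isolation, with 10 µM Y-27632. I'll seed inserts at 200,000 cells/cm², then differentiate at ambient oxygen, keeping the inhibitor. Before releasing a batch, I'll follow resistance for three weeks in pilot inserts at the working passage.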